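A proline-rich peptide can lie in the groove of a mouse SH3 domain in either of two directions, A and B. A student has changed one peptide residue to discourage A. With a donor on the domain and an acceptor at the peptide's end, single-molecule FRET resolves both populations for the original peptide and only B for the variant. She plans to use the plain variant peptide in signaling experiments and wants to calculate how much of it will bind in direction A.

Begin with what sets a peak's area. At equilibrium, the fraction f in A has odds

O = f/(1−f) = exp[−(G_A − G_B)/RT].

Any free-energy penalty on A therefore multiplies the odds by a factor below one. The substitution contributes a factor m. A dye, even at the end, meets different surroundings in each direction and contributes d in the original peptide and d′ in the variant. If the plain original has odds W, then:

- The labeled original has odds Wd.
- The plain variant has odds Wm.
- The labeled variant has odds Wmd′.

FRET observes Wd and Wmd′, but she needs Wm. Two peaks require only that Wd be moderate. A small d′ can push Wmd′ below detection while Wm exceeds one, leaving A the majority without dye. Collecting more molecules cannot separate these factors, and d′ need not equal d.

She must therefore measure the variant itself, plain and labeled, by an independent technique, such as NMR if it resolves both directions. Dividing labeled by plain odds yields d′. Measuring the plain original supplies W and hence m. Her answer is the directly measured plain-variant fraction, Wm/(1+Wm).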